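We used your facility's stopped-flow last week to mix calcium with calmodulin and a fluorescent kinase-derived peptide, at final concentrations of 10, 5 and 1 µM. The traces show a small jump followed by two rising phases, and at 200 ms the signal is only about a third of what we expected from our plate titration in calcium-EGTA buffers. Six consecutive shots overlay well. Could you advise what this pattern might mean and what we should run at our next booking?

Most likely you ran short of calcium. Calmodulin at 5 µM has 20 µM of binding sites, so 10 µM total calcium can fill at most half, whereas your EGTA buffers held free calcium steady. The jump could be binding within the dead time, and the slower rises could reflect peptide binding and calcium redistributing onto the higher-affinity peptide complex. That may be unfinished at 200 ms.

At your next booking, keep calmodulin and peptide unchanged and run 10, 25, 50, 100 and 500 µM final calcium, recording for 60 seconds on a logarithmic time base. Check the stocks for leftover EGTA, and bring peptide alone, calcium-free mixture and premixed saturated complex to define the signal range on this instrument.

If extra calcium restores the amplitude, supply was limiting. If the original mixture gets there with time, the recording was too short. If even the premixed complex reads low, check the filters, concentrations and peptide loss to tubing.

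Then mix calcium-saturated calmodulin at 1 to 10 µM with 0.1 to 0.2 µM peptide. A rate that rises linearly with concentration indicates binding, while one that levels off suggests a conformational step.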